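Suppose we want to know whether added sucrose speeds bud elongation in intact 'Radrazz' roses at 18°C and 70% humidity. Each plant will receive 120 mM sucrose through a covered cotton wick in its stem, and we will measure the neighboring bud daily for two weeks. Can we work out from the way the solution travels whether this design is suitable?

Any effect of the feed on bud length depends on solution first traveling along the cotton. Concentration is sugar divided by volume, so evaporation on the way raises it. In roses under these conditions, solutions starting at 300 mM or more crystallize even on covered wicks, which calls for feeding through a cut leaf stalk.

Here the starting value is 120 mM, well within the 50–200 mM range where protected wicks are suitable. There is therefore no reason to sacrifice part of a leaf. Use the covered wicks as planned, with a wick-fed mannitol control.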